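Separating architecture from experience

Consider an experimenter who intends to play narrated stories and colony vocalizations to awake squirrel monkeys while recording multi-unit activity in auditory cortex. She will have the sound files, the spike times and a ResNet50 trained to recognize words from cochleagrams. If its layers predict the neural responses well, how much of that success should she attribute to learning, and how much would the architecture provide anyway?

Prediction scores arise from presenting identical sounds to animal and network, regressing binned spikes on time-lagged layer activations, and testing the fit on withheld sounds. Even random layers carry stimulus information, so learning must be measured against an untrained reference.

It is tempting to make that reference by shuffling the learned weights. In this preparation, however, shuffling predicts worse than re-initializing, particularly for vocalizations, and so enlarges the apparent gain. Misplaced large weights may saturate units, or learned biases and normalization statistics may no longer suit their inputs. Neither explanation is proven, and the penalty's reach beyond this architecture is unsettled.

The appropriate reference is a new instance with default initialization, inheriting no weights, biases or normalization statistics. Keep the fixed preprocessing, generate several seeds, and apply one cross-validated ridge procedure throughout. For each layer and stimulus set, calculate:

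Training benefit = trained score − mean re-initialized score.

Report this together with a linear model of a strong cochleagram (211 filters, 50 to 8000 Hz, 87.5% overlap, downsampled to 20 Hz).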